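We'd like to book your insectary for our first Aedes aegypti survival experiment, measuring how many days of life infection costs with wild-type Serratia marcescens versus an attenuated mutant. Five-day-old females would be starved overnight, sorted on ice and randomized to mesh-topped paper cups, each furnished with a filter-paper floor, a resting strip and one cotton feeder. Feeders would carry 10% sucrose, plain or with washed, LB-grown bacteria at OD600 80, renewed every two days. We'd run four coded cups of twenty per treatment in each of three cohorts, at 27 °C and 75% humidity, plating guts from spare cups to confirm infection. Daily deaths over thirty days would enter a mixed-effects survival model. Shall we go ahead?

Picture one female arriving in her cup. She has gone hungry overnight and been chilled, but brief chilling is usually well tolerated and the controls share both stresses. The paper floor keeps her dry while she recovers, she has somewhere to rest, and 27 °C at 75% humidity suits her. Hunger should make her take the first meal, so we can reasonably expect infection.

Now we follow her through the next week. Her only source of sugar and water is one piece of cotton. In a control cup it holds clean sucrose. In a treated cup it holds a slurry of very roughly tens of billions of bacteria per millilitre. Washing removes spent LB, so carryover is a small worry, but the cells remain alive, and Serratia ferments sucrose. Over two warm days, that much biomass could consume a substantial share of the sugar, acidify the rest and foul the surface. She must either drink degraded food and dose herself again, or avoid it and go hungry and thirsty, which can kill within days. Each renewal restarts the cycle.

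Would the mutant control for this? It would only if it spoiled the food and deterred feeding just as the wild type does, and attenuation could alter metabolism or secretion. Gut plating does not settle it either, because a female can carry Serratia and still die of starvation. We could get convincing, repeatable survival curves without knowing how many lost days were due to infection.

I think this risk is substantial, though I cannot say how large the distortion would be. We should book with one change: offer the bacterial or control meal for about 24 hours, then give every cup sterile 10% sucrose, renewed on the same schedule. The planned gut plating, done a few days after the switch, will show whether infection persists.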